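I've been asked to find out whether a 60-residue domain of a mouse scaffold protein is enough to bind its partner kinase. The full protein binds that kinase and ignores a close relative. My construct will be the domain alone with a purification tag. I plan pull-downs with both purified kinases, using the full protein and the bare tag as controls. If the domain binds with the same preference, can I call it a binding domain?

Would I be arguing from a dead mutant? That is when mapping can mislead, as it does for one activity of adenoviral E1A, where a large internal deletion disables a function housed next door. Such a claim would need small deletions, fragments and same-length replacements behind it.

But I'm testing the domain alone, so there is no neighboring segment to supply any binding I see. I'll run the pull-downs as planned. If the domain captures the right kinase, ignores the relative, and the tag captures neither, I'll report it as sufficient.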